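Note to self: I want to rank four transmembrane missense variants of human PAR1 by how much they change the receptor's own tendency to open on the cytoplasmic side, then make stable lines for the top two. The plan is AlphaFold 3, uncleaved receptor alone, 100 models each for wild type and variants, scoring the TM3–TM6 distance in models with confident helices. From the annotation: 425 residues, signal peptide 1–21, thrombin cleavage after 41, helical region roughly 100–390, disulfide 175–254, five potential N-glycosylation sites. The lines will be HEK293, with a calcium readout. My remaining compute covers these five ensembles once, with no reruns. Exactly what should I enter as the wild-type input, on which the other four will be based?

The score is meant to reflect how each substitution changes opening of an unliganded helical bundle. With one run available, anything else in the input that could set the TM3–TM6 distance needs a reason to be there.

Residues 1–21 are absent from the mature receptor and could be modelled as a stray membrane helix, so they go. That leaves 22–425 as the obvious uncleaved input. However, this stretch also contains the receptor's own agonist, beginning at residue 42. In cells it stays silent until cleavage frees its amino terminus, but AlphaFold does not enforce that chemistry and could dock it anyway. All five ensembles might then lean toward an agonist-bound shape, masking the differences I want. Filtering for confident helices would not catch this, since the wrong state can be confidently built.

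Starting at 42 would explicitly supply the activated receptor. Starting in the mid-80s removes the agonist while leaving a short lead into TM1. I would lose any real influence of the distal amino terminus, but that seems the smaller risk for transmembrane variants.

The cytoplasmic tail could likewise settle into the cavity I am measuring. Its trafficking functions are irrelevant to the prediction, so ending just beyond the helical region costs little and preserves helix 8. Glycans mainly affect folding and surface delivery, and would add flexible atoms far from the measured distance. The disulfide also holds the second extracellular loop over the pocket, but that is native, and both cysteines remain. A G protein would favour opening by itself.

I will enter human PAR1 residues 86–395 as one 310-residue chain, without glycans, ligands, partners or templates, using matching seeds and alignment settings for the variants. The stable lines will still use full-length receptor. Before submitting, I will check that all mutation and scoring positions are reduced by 85, putting the disulfide at 90 and 169. I am fairly confident in this input, though much less sure that model frequencies will predict the calcium ranking.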